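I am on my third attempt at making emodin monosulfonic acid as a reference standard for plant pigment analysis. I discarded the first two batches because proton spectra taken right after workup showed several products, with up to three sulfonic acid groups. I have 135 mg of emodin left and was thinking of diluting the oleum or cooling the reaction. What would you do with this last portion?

I would keep the oleum as it is and add a three-hour stir before purification. Your spectra caught mixtures that were still changing. With excess sulfur trioxide gone, emodin gives up its additional sulfonic acid groups at room temperature. You might predict that only the most labile one would go, but the disulfonated compounds disappear too, and one monosulfonic acid is left.

Begin by stirring your 0.5 mmol in 4 mL of oleum for 24 hours at room temperature. Pour it carefully onto ice, extract into ethyl acetate, dry the extract briefly and evaporate. Do not wash with bicarbonate or pump on it overnight. The likely mechanism is acid-catalyzed hydrolysis, so traces of acid and water may help, though the individual contributions are untested.

Take a proton spectrum at once with an internal standard, and write down how long ago you quenched. Expect it to look as discouraging as the others.

Now comes the essential part. Put everything into acetonitrile/hexane and stir without heating. After one hour and again after three, analyze the upper layer, the lower layer and any undissolved material, so that nothing escapes notice by settling out. For each compound, calculate xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where x is the mole fraction, I is a clean integral and n is the number of protons behind it. The standard will show whether the target is increasing in absolute amount. If unsubstituted emodin starts to grow in, you are removing too much.

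As soon as the di- and trisulfonated resonances are gone, chromatograph on silica, eluting with ethyl acetate/ethanol at 10:1. The product should have three aromatic protons and a negative-ion peak at m/z 349.00. As this will be a reference standard, assign the substitution site by two-dimensional NMR. Should you move on to other pigments, follow each over time, because this timing is known only for emodin.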